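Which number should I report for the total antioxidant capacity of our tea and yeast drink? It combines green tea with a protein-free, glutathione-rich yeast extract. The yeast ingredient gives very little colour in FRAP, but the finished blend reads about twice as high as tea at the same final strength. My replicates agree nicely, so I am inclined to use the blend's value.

Readings like yours arise because small thiols inflate phenolic signals in FRAP, roughly doubling them at twofold molar excess. That bias does not demonstrate biological synergy.

Report CUPRAC instead. Combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted drink. Read at 450 nm after 30 minutes.

Its additivity is established for only a few pure compounds, so also assay each ingredient at its concentration in the blend. Look for 100 × (blend − sum)/sum within about ±5%.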